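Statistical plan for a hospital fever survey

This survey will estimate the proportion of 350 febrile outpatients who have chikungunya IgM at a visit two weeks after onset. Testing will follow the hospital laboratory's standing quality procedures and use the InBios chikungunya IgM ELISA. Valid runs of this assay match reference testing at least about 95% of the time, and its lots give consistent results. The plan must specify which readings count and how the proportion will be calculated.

The conventional rule accepts a plate when its kit controls are in range, and its weakness is that controls can pass in an assay that misses patient IgM. The original Abcam chikungunya kit has controls that signal without antigen or detection antibody, allowing lots with weak detection antibody to return false negatives on valid plates. This survey, however, uses the InBios assay, whose valid runs match reference results from lot to lot. An assay losing most of its positives would not behave that way, so the conventional rule is appropriate.

1. Sera will be stored, diluted and tested according to the insert. The lot, operator and date will be logged for each plate.
2. Each plate will be judged against the manufacturer's validity criteria and the laboratory's standing procedures, including any in-house positive serum they call for. Invalid plates will be repeated in full.
3. Samples on valid plates will be classed as positive, negative or equivocal using the insert's thresholds. Equivocal samples will be retested as it directs.
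4. The main estimate will be the number positive divided by the number with a definite positive or negative result, reported with a 95% Wilson confidence interval.
5. Samples that remain equivocal will be tabulated separately. The estimate will be recalculated with all of them counted as positive and then as negative.
6. The report will state how many of the 350 patients missed the visit or gave an unusable sample. It will describe the outcome as IgM positivity among the outpatients tested, and name the assay so that readers can allow for its ordinary error rate.

No reagent omission experiments or exchanges between lots are needed for this analysis. Negative readings from valid plates will be accepted and included in the denominator as IgM-negative.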